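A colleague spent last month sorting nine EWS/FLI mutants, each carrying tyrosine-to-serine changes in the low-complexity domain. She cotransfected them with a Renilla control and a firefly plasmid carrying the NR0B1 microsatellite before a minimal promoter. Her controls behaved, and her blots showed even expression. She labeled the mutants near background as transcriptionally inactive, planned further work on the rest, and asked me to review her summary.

An EWS-domain mutant can barely activate an isolated microsatellite yet equal wild type when that repeat sits in its native promoter. Her inactive labels are therefore premature, however good the controls. She should run all nine on both her reporter and about 1.6 kb of native NR0B1 promoter, scoring each separately. Only failure on both means inactive in these assays, while success on one means context-dependent. Evidence on how often this happens is thin. Since native-promoter success can conceal partial function, she should check each class by knockdown and rescue across many endogenous targets.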